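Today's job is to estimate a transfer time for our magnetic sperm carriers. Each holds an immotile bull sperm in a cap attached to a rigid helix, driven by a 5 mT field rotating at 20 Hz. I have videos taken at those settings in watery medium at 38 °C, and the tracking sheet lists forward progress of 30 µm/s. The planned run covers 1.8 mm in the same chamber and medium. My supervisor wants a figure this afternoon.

My estimate is 1,800 µm divided by 30 µm/s, or 60 seconds.

I did pause over whether the speed needs adjusting. When a sperm's own beating pushes a magnetic cap, a static steering field can make it about 1.6 times faster than it is without the field. The likely reason is that restraining the head changes the flagellar waveform. In that situation, a field-free video gives too long a travel time.

These cells are immotile, however, and propulsion comes from the rotating field turning the helix. There is no active beat to respond to the way the head is held. The videos also show the carriers at their working settings. Ordinary distance divided by speed is the right calculation, and I will finish it as usual.

1. I will check the pixel scale and frame rate against the acquisition records, since an error in either passes straight into the speed.
2. I will confirm that the sheet uses displacement along the intended direction divided by elapsed time. Counting the sideways wobble would exaggerate useful progress.
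3. I will look at loose debris in the videos to make sure that background flow is negligible.
4. I will check that the carriers turn steadily with the field, because a helix that slips out of step advances more slowly.
5. I will divide 1,800 µm by each carrier's forward speed to get the spread of arrival times, and use the slow end to choose the recording length.
6. I will keep the run at 5 mT and 20 Hz, with the same medium and temperature, and time the first transfer as a routine check.

Unless those checks reveal a fault, I will tell my supervisor to expect about one minute, with the range taken from the individual tracks.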